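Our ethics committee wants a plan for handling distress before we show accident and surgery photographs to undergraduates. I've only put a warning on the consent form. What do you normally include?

I'd write a one page plan covering screening, stopping, aftercare and reporting.

Describe the content plainly in the advert as well as the consent form, and offer a milder sample image. Advise people not to take part if they have PTSD, a blood or injury phobia, a history of fainting at blood, or a recent serious accident or bereavement. Let them opt out without saying which applies, and offer another route to course credit.

During the session, provide a key that blanks the screen, breaks every five to ten minutes, and withdrawal without loss of payment or credit. Keep a trained researcher within sight or earshot, and stop for crying, panic, nausea, pallor or dizziness. Fainting is the main physical risk, so test people seated. If they feel faint, lay them down with legs raised and call a first aider, with emergency services for injury or failure to recover promptly.

Afterwards, show a few minutes of pleasant material, debrief, and compare a brief mood rating with one taken at the start. Stay with anyone still upset and follow up within 48 hours. Give everyone counselling and out of hours contacts, explaining that images sometimes come back to mind for a few days.

Finally, name a responsible staff member, log incidents, and state when you would pause testing and notify the committee. Attach example images and the researcher's distress script.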